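A biochemist would naturally assume that a true partner caught from cell extract will also bind when purified. Apparently it needn't. If the pure protein forms dimers, the binding surface can be unavailable, probably sandwiched between subunits. A brief acid pulse separates them and reveals binding.

The blood protein C1r shows the reverse. Small antibodies recognise the purified material but can almost entirely miss it in serum, probably because partner proteins enclose it. Stripping out the calcium that holds them together restores detection. Either way, the company a protein keeps affects whether it gets counted.

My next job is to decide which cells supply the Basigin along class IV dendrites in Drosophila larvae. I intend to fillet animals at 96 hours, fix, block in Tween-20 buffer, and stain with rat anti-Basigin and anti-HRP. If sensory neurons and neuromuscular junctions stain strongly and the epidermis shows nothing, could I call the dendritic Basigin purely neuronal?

I'd be assuming that one site is equally exposed in different surroundings, when concealment in either would mimic absence. Neuronal Basigin would correspond to the free subunit or pure C1r, and fixed epidermal Basigin to the forms that escape notice. Indeed, fixing first gives exactly this picture although the epidermis has Basigin. Masking is only a possible reason, but I'd be dismissing a source on a false negative, however bright the junctions.

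Nothing suggests acid or calcium removal would help here. What works is labeling before fixing. I'll apply primary to live fillets for 15 minutes at 1:100 in detergent-free saline, rinse three times, and fix in 4% paraformaldehyde for 18 minutes. Subsequent buffers will still contain Tween-20, never Triton. Once I can see epidermal borders, I'll repeat that live stain after epidermal knockdown to test the source.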